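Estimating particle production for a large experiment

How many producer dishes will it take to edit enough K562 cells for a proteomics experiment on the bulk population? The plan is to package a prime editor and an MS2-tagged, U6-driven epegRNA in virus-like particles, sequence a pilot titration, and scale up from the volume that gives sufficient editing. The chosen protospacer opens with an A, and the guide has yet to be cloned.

Settle the spacer before calculating the batch. Adding the usual 5′ G for U6 generally creates a mismatch, which costs around three- to fivefold in editing at some targets. A pilot using only that guide could commit you to far more dishes than necessary. The figure comes from very few sites, so do not use it as a correction factor.

1. Clone the 20 bases directly upstream of the PAM as your default, starting with the A.
2. Clone another with G in place of that A. It performs similarly on the little evidence available.
3. Verify that neither gains a G from the software, overhang or backbone.
4. Make and concentrate both in parallel with a G-extended control, using one protocol.
5. Titrate matched volumes in replicate, extract DNA at 72 hours, and compare the share of aligned reads that are correct and indel-free below saturation.

Calculate dish numbers from the better 20-base guide's curve. Scale up the extended guide only if its advantage exceeds the replicate spread.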